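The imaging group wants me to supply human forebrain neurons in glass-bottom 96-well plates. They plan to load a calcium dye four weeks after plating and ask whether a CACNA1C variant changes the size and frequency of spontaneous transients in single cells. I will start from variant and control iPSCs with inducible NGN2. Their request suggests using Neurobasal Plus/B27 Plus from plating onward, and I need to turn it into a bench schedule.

The biggest decision is what the cells sit in during their first week on glass. Putting freshly induced NGN2 neurons into Plus moves them toward a posterior identity, even after forebrain patterning. HOXA1 goes well up and TBR1 mRNA goes down. This comes from the culture conditions, so it applies under a microscope just as it does on electrodes. The cells remain active, and lively movies would give us no warning. Waiting seven days heads off most of the shift. Since the culprit could be in the base or the supplement, I will hold back both.

First, I will pattern for six days using 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. I cannot skip this, as unpatterned NGN2 neurons have little FOXG1 or TBR1. I will stick with IWP2 because XAV939 lets some neural crest through.

Next come two days of doxycycline at 2 µg/mL. Overlapping this with the inhibitors has not been shown to work as well, so I will run them in order.

On day zero, I will replate onto coated glass in standard Neurobasal and retinoid-free B27, adding 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097. I will seed sparsely enough to outline individual cell bodies and include spare wells for staining.

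Day two needs a 70% change with identical additives. On day five, the cells get one hour of 1 µg/mL mitomycin C, followed by a complete replacement with retinoid-free medium containing 100 nM RO4929097.

Day seven is the first Plus feed. On day 14, I will stain the spares to document the batch, expecting about 80% of control neurons to have FOXG1 and a similar fraction TBR1.

I will send the imaging group this schedule, with Plus beginning on day seven, and book their microscope for day 28.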